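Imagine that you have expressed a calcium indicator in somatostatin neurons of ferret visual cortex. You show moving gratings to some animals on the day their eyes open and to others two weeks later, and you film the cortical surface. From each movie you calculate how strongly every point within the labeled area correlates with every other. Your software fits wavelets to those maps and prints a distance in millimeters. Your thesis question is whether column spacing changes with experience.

Now, what would it print for a perfectly blank map of the same shape? Quite possibly a respectable column spacing, because a wavelet can respond to the outline alone. So make that blank. Paint each animal's analyzed area with a single correlation value, or a smooth decay with matched noise if your software subtracts means, and fit it identically. At each age, run a paired test of real against blank. Until both ages differ from their blanks and show repeating patches, you cannot say that column spacing changed, however closely your animals agree.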